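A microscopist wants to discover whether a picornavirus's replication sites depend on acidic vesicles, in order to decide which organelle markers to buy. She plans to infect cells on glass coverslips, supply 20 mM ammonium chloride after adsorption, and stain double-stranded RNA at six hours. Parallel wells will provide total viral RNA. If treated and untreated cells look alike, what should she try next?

The design inspects only the end of a long exposure. Suppression need not last as long as the conditions that impose it. Fruit flies held in wintry cold and short days, for instance, largely shut down yolk production and then restart it weeks later while still cold, probably as their dormancy weakens.

Her six-hour image is comparable to a late look at those flies. It could understate the drug's effect and lead her to drop the relevant markers.

She should next vary when treatment begins. Normal accumulation under continuous ammonium chloride does not exclude a role for acidification, since first addition during exponential growth can sharply reduce RNA and titer. After finding her own RNA rise, she should start coverslips at hourly intervals across it, fixing one set at addition and the rest together at six hours. Any loss of staining then calls for vesicle pH measurements, a bafilomycin repeat and a check of viral protein synthesis before she credits it to acidity.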